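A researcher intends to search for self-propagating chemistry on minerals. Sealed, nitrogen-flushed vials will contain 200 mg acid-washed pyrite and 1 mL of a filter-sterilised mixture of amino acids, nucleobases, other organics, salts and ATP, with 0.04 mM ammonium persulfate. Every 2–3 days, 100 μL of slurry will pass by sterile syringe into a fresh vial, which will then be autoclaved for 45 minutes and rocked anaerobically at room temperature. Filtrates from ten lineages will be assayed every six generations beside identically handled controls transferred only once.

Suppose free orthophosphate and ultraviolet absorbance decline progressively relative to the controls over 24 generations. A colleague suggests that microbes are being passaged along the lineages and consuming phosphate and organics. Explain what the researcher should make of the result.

Let's ask what our assays see. They measure orthophosphate and ultraviolet absorbers, mainly nucleobases and ATP, that pass through a filter. Microbial uptake could lower both, but so could adsorption or precipitation, and slower ATP hydrolysis would also lower phosphate.

For microbes to explain a progressive difference, they must survive from vial to vial. Yet we autoclave each sealed vial after the transfer, so the inoculum itself gets 45 minutes of wet heat every generation. In about a millilitre, a working cycle kills even ordinary spores with a wide margin. An occasional leaking seal would give us erratic vials, including controls, and that population would die at the next transfer.

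What would we see if nothing propagated? We would still carry over aged pyrite and iron species that bind phosphate and nucleotides, and the lineages have more of that history than the controls. But with roughly 10% transferred, passive accumulation goes as 1, 1.1, 1.11 and levels off within about three generations. We would expect a small, constant offset by the first assay, whereas our gap keeps widening through generation 24. Drift in reagents or autoclaving should affect the matched controls too.

So we can set aside passaged microbes and read the result as a nonliving change that builds with transfer history despite repeated dilution. That makes it a reasonable candidate for self-propagating chemistry, although depletion alone doesn't establish autocatalysis. Next we would look for the missing phosphate and organics on the grains, and seed fresh vials with washed grains or filtrate to find which carries the effect.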